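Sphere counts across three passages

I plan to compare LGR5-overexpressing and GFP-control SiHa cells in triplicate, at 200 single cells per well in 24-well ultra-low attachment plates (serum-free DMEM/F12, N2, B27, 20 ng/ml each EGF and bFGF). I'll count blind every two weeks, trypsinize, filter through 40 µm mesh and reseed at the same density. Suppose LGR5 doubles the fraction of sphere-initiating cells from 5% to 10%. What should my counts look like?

Let's start with the arithmetic. From 200 cells, 5% gives us 10 spheres and 10% gives us 20. Now we can ask whether the handling breaks that link between initiating cells and spheres.

The non-adhesive surface leaves cells free to drift together, so we could count clumps or lose separate spheres to fusion. However, 200 cells over about 1.9 square centimetres is only one cell per square millimetre, which is very sparse. To create or erase a twofold difference, encounters would have to be common and affect the lines quite differently. A 40 µm mesh can pass doublets, but a doublet still needs to grow to become a sphere. We should expect occasional mergers, perhaps trimming the higher count slightly, and can limit them by checking the suspension and not swirling the plates.

Then we have trypsin, which clips surface proteins, potentially including LGR5, and which this medium has no serum to neutralise. Substantial carryover could damage cells in both lines, but an inhibitor and a wash deal with that. The overexpressed receptor should be replaced within roughly a day, a small part of a two-week assay. The growth factors and supplements help set the baseline efficiency, but both lines share them, and the assumed fractions already describe growth in this medium.

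Finally, we reset to 200 cells at every passage, so the advantage does not compound in the counts. The gap would widen only if the initiating fractions themselves changed.

We should therefore see about 10 spheres per control well and 20 per LGR5 well at each of the three passages, a roughly steady twofold difference. Sampling alone gives standard deviations of about 3 and 4, so individual wells will commonly show 7 to 13 and 16 to 24, with triplicate means somewhat tighter.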